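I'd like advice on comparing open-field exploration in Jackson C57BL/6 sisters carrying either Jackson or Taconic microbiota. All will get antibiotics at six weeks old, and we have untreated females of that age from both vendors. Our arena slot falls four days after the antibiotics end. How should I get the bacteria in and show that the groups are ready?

Most people would gavage and check that bacterial load has returned. Load returns within a day, however, while Taconic-like stool takes about a week, so you would test mice midway through the change.

Co-housing achieves that resemblance in Jackson females after one day. Give every sister, controls included, an untreated female cagemate from her assigned colony. Trial this in a few mice for four weeks first, comparing stool 16S variants with both source colonies, including on the arena day. Because persistence without the donor isn't established, keep each pair together throughout behavioural testing.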